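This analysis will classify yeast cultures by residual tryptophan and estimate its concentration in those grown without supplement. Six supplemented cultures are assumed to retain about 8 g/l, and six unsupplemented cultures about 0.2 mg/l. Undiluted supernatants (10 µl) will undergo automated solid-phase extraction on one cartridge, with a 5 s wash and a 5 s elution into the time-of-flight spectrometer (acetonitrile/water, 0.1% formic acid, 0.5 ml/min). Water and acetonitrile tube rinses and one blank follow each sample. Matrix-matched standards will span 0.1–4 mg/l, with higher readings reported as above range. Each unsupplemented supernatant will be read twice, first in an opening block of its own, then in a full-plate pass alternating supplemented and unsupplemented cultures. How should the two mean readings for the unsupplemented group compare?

The same supernatants are read twice, so their means should agree unless the preceding injections contribute signal. In the alternating pass, each follows a culture with 40,000 times as much tryptophan. A supplemented injection puts 80 µg through the tube and cartridge, whereas an unsupplemented one supplies only 2 ng. Carryover of just 0.0025% would therefore double the low reading.

The rinses and blank will remove most residue, but brief elutions are unlikely to clear such a heavy load that completely. As a rough illustration, 0.01% persisting beyond the blank would add 0.8 mg/l, giving a believable, in-range reading five times too high. Reporting the supplemented cultures as above range does nothing to prevent this.

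We will therefore estimate concentration from the opening block. For any mixed run, supplemented samples should be diluted about 5,000-fold, with consecutive blanks confirming a return to baseline. As planned, the opening mean should be near 0.2 mg/l, and the alternating mean will very likely be higher, possibly severalfold, because of carryover.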